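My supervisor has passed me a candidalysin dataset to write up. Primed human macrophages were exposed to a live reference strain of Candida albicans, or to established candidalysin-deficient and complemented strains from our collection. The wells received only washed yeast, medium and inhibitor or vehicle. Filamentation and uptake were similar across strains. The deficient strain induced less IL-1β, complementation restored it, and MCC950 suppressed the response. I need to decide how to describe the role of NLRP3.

Could this be the solubility artefact? That arises when synthetic candidalysin powder is put into water and leaves microparticles, which understate its activity and can stimulate NLRP3 themselves. Reports conflict, so with powder I would compare a neat DMSO stock and check for particles myself.

But these wells received no synthetic peptide. The fungus secreted its own, so there is no stock to remake. I'll check the vehicle and viability controls as usual, then write that the data support a contribution of candidalysin to NLRP3-dependent IL-1β release during infection.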